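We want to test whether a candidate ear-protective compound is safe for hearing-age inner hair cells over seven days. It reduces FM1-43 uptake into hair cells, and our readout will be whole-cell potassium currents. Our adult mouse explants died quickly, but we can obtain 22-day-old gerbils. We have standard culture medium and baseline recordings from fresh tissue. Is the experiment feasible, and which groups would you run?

Use apical gerbil explants in medium buffered to about 40 µM free calcium, with vehicle controls cultured for the same seven days. Their inner hair cells remain recordable for at least eight days. Keep them at 37 °C on collagen in 100–150 µl DMEM/F12 with 10 mM HEPES, 2% serum and ampicillin. Add roughly 2.2 mM HEDTA and verify the free calcium.

Standard medium would hide any BK loss caused by your compound. Its calcium suppresses the resting transducer current that keeps cells mature, so even controls lose BK around day 5 and regain the immature rectifier I_K1, about 100 pA by day 8. Low calcium helps preserve BK.

Reduced dye uptake suggests that your compound blocks transduction, which could cause regression indirectly. Add a low-calcium group with 50 µM d-tubocurarine to show what such block does.

Measure BK 0.7–1 ms into a step from −84 to −25 mV, and I_K1 with hyperpolarising steps from −64 mV. Compare every group with fresh tissue too. The supporting evidence is sparse, so first confirm that your controls retain BK.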